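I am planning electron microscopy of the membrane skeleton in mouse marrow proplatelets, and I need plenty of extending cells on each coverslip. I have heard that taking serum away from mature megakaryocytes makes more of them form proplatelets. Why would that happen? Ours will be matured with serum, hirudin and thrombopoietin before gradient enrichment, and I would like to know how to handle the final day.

Arrest in G1 is the likely reason, though losing a serum inhibitor such as thrombin could also explain it. Either way, mature your cells as usual and remove serum after enrichment. The increase occurs in some marrow cultures even without hirudin, but findings vary by lab. Compare against your normal medium in three independent preparations, matching density and thrombopoietin. Tips become thinner and more numerous without serum, so use one medium for all micrographs. Choose serum-free if, at 24 hours, extending cells are up in count and percentage with acceptable viability, and otherwise retain serum.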